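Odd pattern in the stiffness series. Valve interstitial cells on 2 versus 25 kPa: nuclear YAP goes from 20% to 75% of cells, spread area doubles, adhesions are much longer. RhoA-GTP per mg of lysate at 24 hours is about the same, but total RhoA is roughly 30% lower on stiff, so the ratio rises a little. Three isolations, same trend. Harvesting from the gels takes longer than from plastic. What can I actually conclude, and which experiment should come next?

You can conclude that stiffness increases spreading, adhesion length and nuclear YAP, with no detectable change in bulk RhoA-GTP at 24 hours. I wouldn't claim activation from the ratio, because its rise comes from the denominator. Nor have you shown that the response is independent of RhoA.

My best guess is that RhoA rose earlier or locally, and that adhesions and tension now maintain the phenotype. Slow harvesting could also erase a difference, because RhoA hydrolyzes its GTP within minutes. The lower total RhoA may be real, or may reflect extra cytoskeletal protein or unequal extraction, so recheck it in direct SDS lysates against total protein and cell number.

Next I would test dependence by imaging, which avoids harvesting. Treat established cultures on both gels with vehicle, cell-permeable C3 transferase (1 to 2 µg/mL, 4 hours) or Y-27632 (10 µM, 1 to 2 hours), then measure nuclear to cytoplasmic YAP, phospho-myosin light chain and area. If YAP leaves the nucleus on 25 kPa, it needs Rho signaling, although compare cells of similar area because collapse alone can do this. If YAP stays despite lost phospho-myosin, look at FAK/Src.

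To test activation itself, sample at 1, 4 and 24 hours, inverting each gel onto cold lysis buffer and freezing within minutes. Include an activator-treated gel, and switch to a biosensor if that control fails.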